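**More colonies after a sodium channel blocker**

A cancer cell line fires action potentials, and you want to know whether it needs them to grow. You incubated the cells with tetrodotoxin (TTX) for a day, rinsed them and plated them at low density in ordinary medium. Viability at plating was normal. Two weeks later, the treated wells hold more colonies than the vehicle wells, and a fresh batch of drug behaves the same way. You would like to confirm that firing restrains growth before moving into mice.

**Likely cause:** The colonies grew with no blocker present. Silenced cells can compensate by becoming more excitable, as neurons do, and then overshoot on release. A day of TTX followed by rinsing can therefore act as stimulation, and the extra colonies may mean that firing promotes growth.

**Remedy:** Maintain inhibition for the whole assay.

1. Plate three arms together: vehicle, 1 µM TTX renewed at every feed, and 24 hours of TTX followed by washout. If firing drives growth, expect fewer colonies under continuous block and more after washout.
2. Score colonies, since short-term viability may not change. Run a non-excitable line alongside, which should be unaffected.
3. Measure the activity marker phospho-CREB before treatment, during block and at several times after rinsing. A rise above baseline suggests rebound. Confirm it by patch clamp or calcium imaging if possible.
4. For mice, express luciferase and the ligand-gated chloride channel PSAM4-GlyR in the cells, because TTX is too toxic for systemic silencing. Give the ligand uPSEM817 at 0.3 mg/kg intraperitoneally, five days a week.
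5. Compare cells with and without the channel, each with ligand or vehicle. Verify beforehand that the ligand suppresses firing, which depends on the chloride gradient. Shorten dosing gaps if withdrawal causes an overshoot.
6. Begin on day three after injection to test outgrowth, or inhibit from injection onward to test seeding.

**Interpretation:** Conclude that firing promotes growth if verified, sustained inhibition reduces it while the specificity controls stay unchanged.

**Cautions:** The evidence comes from limited work in mouse neuroendocrine small-cell lung cancer, and rebound firing is inferred from signalling and growth. Its duration is unknown, so resting the cells before plating is no assured fix. Check washout for each blocker, exposure time and tumour type, and estimate the effect size in a pilot.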